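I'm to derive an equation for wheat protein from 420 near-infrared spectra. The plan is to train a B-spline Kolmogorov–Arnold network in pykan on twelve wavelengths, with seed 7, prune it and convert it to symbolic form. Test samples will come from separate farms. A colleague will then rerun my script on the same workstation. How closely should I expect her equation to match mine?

Different library versions would be the usual worry, but she'll be using my script on my machine.

What gives me pause is that the last stage makes discrete choices from computed scores. When candidates nearly tie, a rounding difference can change the winner, and everything fitted afterwards follows it. A seed governs random draws and leaves rounding alone.

Here each edge is assigned an elementary function, whose constants are then fitted. That is probably why identical pykan runs can give almost the same equation at one seed and anything from excellent to useless at another. Her network's R² could match mine to six decimals while her equation fails, and we'd go hunting for a mistake that neither of us made.

So I can't promise a match, because fixing the seed doesn't make conversion reproducible. I'll run about ten seeds and repeat at least three, including the worst and my intended choice, six times each, both within one process and in fresh ones. Every equation gets saved immediately. On validation data I'll confirm that the networks agree, then record each equation's accuracy and fidelity, meaning its R² against its own network's predictions. Fidelity below about 0.5 will provisionally count as failure. She'll get the saved coefficients, along with the within-seed range and failure count.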